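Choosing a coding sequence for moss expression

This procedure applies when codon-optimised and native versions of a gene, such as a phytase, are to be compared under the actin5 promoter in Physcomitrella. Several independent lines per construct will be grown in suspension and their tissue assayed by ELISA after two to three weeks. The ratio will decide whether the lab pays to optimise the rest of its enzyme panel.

1. Grow precultures and assay flasks in the light in Knop ME, omitting glucose and sucrose. Either sugar at 1% removes most of the measurable product over this interval in an actin5 line of this moss. How widely that holds is unsettled, but it could push both constructs toward the blank and conceal a real difference.

2. Do not feed slow lines to help them catch up. Glucose gives the affected line no noticeable extra growth, and selective feeding confounds medium with coding sequence.

3. Match inoculum, lighting and harvest day, and do not accept a normal first-week reading as approval for sucrose. Its penalty appears later.

4. If production will use auxin, grow every line both with and without 10 µM NAA. It can raise product per gram severalfold in a week, so uneven treatment could pass for a codon effect.

5. Average product per gram across each construct's lines, and calculate the ratio within each treatment. Order the optimised panel if its advantage in sugar-free medium stands clear of the variation between lines.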